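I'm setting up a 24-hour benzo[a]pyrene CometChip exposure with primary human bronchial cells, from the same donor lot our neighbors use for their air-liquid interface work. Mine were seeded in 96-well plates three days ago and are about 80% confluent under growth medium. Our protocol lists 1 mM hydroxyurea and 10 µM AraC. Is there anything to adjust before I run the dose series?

Add the inhibitors at 1 mM and 10 µM, as written, so repair intermediates accumulate as detectable breaks. That recipe becomes troublesome once bronchial cells have differentiated at the air-liquid interface, where it raises control damage and calls for titrating down toward a quarter strength. Yours are submerged, three-day-old monolayers, which generally tolerate the full amounts. Sharing a donor lot does not change that. Run your doses with and without inhibitors, compare each arm against its own vehicle wells, and include your normal viability check.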